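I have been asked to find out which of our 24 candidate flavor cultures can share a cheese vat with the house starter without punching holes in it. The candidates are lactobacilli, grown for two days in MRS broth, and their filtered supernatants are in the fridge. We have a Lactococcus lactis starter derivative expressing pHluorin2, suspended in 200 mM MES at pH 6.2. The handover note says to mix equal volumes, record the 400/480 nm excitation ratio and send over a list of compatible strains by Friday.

A quick run could put a damaging strain on my compatible list and strike off a harmless one. These broths are probably near pH 4 and full of lactate. Even mixed 1:1 with our MES, such liquid can dim pHluorin2 and erase both excitation peaks. I would still get a ratio, perhaps a normal one, but it would tell me nothing about membranes. Acid and lactate together can also kill cells without any bacteriocin.

So my first job is to measure each supernatant's pH and bring it to 6.2 with NaOH. Anything from 5.5 to 6.5 will do for the first pass.

Then I will mix samples 1:1 with sensor cells and wait 30 minutes. I need sterile medium, neutralized supernatants from a known producer and a non-producer, and fully permeabilized cells. Nisin at 10 µg/mL works for Listeria, but I must check that the response plateaus in our starter.

I will read emission at 520 nm with excitation at 400, 440 and 480 nm. The extra reading tells me whether the trough between the peaks survives: a = (F400 − 2×F440 + F480)/3200 must be positive. That goes for every well, including the reassuring ones. Failures are invalid, so I will check their pH and repeat them. Dim or borderline wells get a full excitation scan beside the controls, since cells permeabilized at pH 6.2 should keep both peaks.

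Only then will I calculate R = F400/F480 and percent intact = 100×(R − Rpermeabilized)/(Rmedium − Rpermeabilized). Anything at or below 50% gets confirmed with fresh supernatant at exactly pH 6.2.

A strain could also inhibit without damaging membranes, so I will add an equal volume of rich broth and compare the four-hour rise in absorbance at 600 nm with untreated and antibiotic controls.

Evidence for the peak loss is narrow and comes from Listeria, so I will scan our sensor with raw and neutralized control supernatants. Friday's list will apply only to this starter, dose and set of culture conditions.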